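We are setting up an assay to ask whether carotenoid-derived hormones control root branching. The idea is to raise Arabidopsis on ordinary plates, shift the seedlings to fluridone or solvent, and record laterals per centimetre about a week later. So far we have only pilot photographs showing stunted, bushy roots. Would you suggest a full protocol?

Build the assay around where the root tip sits at transfer. Expect more laterals above that point and far fewer below it. Whole-root density confounds both responses with stunting, total counts can cancel out, and counting only new growth overlooks the stimulation.

1. Move five-day-old seedlings to about 800 nM fluridone or solvent, dot every tip position on the plate, and photograph daily. For your pilot, estimate the position from starting lengths if you have them.
2. After three to four days, record emerged laterals and length for each side of the dot. Compare upper with upper and lower with lower across treatments. This matters most, because a higher upper count shows real extra branches regardless of stunting. Stage primordia if you must distinguish initiation from quicker emergence.
3. Report overall density as emerged laterals divided by the length from the root–shoot junction to the youngest emerged lateral, leaving out the bare tip.
4. Supply ABA or the strigolactone analogue GR24 alongside fluridone, and treat the corresponding mutants. Expect wild-type responses and no recovery of elongation, which would weigh against either hormone as the main explanation.
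5. Assay auxin on the first day, keeping roots apart from shoots. Responsive transcripts can rise within four hours and root auxin by 8 to 24 hours, apparently driving the extra branching. Include auxin mutants, remembering that their known resistance mostly concerns elongation.
6. Verify the target with a second phytoene desaturase inhibitor, which should mimic fluridone, or a resistant enzyme, which should block its effect.
7. Include a 20 µM retinal add-back, which can normalise both zones. Measure elongation by day two, as that rescue fades by day three. Neither retinal depletion nor its proposed role in auxin breakdown is proven.

A week-long endpoint merges early auxin excess with later carotenoid deficiency. Check this schedule against your daily images, since it rests on one plate setup.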